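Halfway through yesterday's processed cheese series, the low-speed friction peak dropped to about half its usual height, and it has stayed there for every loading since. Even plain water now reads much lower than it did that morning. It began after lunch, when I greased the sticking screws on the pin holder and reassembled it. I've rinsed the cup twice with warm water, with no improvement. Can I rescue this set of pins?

Possibly, but it depends on the grease. The timing and the low water reading strongly suggest that some has reached the pins or ball, and warm water won't shift it. Assuming your pins are PDMS, hydrocarbon grease often washes off well enough, but silicone grease soaks in and is very hard to remove. Check the tube, and if it's silicone, I'd replace them.

Either way, remove the source first. Dismantle the holder and degrease the screws, threaded holes, cup and ball with warm detergent solution, followed by isopropanol. Stubborn grease on bare metal or glass may need heptane, but keep that away from the pins and seals because it swells them. Change gloves before reassembling.

Wash the pins separately in warm dishwashing detergent, rubbing gently with a lint-free swab, with five to ten minutes in an ultrasonic bath if you have one. Rinse well with deionised water, then briefly with isopropanol, and let them dry thoroughly, ideally overnight.

Next, run three fresh loadings of water against yesterday morning's curve. If all three fall within your usual scatter, confirm with a cheese you measured before lunch and carry on. Recovery followed by another decline means that grease is still creeping out of the threads or pins.

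If water still reads low, fit new pins in the cleaned holder and give them your usual run-in. A normal reading means the old set should go. A low reading points to grease left on the ball or holder, or to the reassembly itself, so check that the pins sit at equal heights, the holder is centred and the normal force is zeroed. I wouldn't spend more than two cleaning rounds on one set.

Repeat everything measured since the greasing, as it can't be reliably corrected, and include one morning sample to link the two halves. In future, soak sticking screws in detergent or replace them, since dried cheese in the threads is the likely cause.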